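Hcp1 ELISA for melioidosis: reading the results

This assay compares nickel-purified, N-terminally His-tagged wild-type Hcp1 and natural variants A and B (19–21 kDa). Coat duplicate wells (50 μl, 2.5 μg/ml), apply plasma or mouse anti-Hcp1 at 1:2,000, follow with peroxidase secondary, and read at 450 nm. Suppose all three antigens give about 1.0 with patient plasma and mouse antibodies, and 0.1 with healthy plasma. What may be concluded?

The results suggest that patient antibodies recognise both variants about as well as wild-type Hcp1, at ten times the healthy signal. Unequal coating could distort this comparison, but these are closely related proteins of similar size, with the same tag, applied at the same 125 ng per well. To conceal a substantial difference in recognition, adsorption would have to offset it almost exactly for both human and mouse antibodies, which is implausible. An absorbance of 1.0 is also well below the reader's ceiling. The variants are therefore comparably recognised under these conditions, and any of the three antigens distinguishes the tested patient plasma from healthy plasma.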